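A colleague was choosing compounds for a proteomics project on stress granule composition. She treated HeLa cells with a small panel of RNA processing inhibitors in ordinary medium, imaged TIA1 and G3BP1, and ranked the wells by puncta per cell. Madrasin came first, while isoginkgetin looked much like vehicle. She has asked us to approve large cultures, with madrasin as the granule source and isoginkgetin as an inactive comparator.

Hold the scale-up, because both assignments are likely to be wrong. Madrasin puncta carry TIA1 and G3BP1 but lack eIF3b, eIF4B and RPS6, so she would be cataloguing a different assembly. Isoginkgetin strongly suppresses stress granules, which looks like inactivity when nothing is inducing them.

She should first stain for those three missing proteins and take line profiles, using arsenite granules as the reference. She should also test cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h), and measure phosphorylated over total eIF2α. Missing markers, resistance to both drugs and unchanged phosphorylation together warrant the label "stress-like granules". No single test decides it.

She should then rerun the panel with and without 0.25 mM arsenite in the last 30 min. After 4 h of 100 μM isoginkgetin, she can expect nearly all cells to fail to assemble granules, although the dose needs titrating because few lines have been examined. The proteomics should use granules that pass the identity tests, with vehicle as the comparator.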